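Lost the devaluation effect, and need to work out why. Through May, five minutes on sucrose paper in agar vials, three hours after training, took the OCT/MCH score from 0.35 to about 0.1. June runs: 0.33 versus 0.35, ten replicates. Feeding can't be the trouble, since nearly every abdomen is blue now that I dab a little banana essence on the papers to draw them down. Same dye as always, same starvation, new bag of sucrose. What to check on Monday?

Check the banana essence first. Devaluation needs sugar alone, and pairing it with a new odour can leave the original memory intact however well the flies feed, probably because they learn about that odour instead of revaluing the reward. The essence may also carry ethanol or propylene glycol. A smaller meal is less likely, though a blue abdomen says little about how much a fly ate. The new sucrose is a distant third, especially if it also gave you those normal training scores.

On Monday, split one trained cohort among plain papers with old sucrose, plain papers with new sucrose, banana papers with new sucrose, and papers without sugar. Borrow a proven sucrose if the old bag is gone. Keep dye and timing as in May, and house the banana ones separately. Use fresh agar vials like those you starve them in, since sugar given in T-maze tubes can also leave the memory intact. Build to about eight reciprocal replicates over the week.

Freeze some flies from each arm straight after exposure, then homogenise, spin and read the dye, at about 630 nm for Brilliant Blue.

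If both plain sugars work, drop the essence. Lower intake with banana would suggest a smaller meal, while equal intake points to the odour or solvent. If only the old sucrose works, replace the bag. If neither does, look for stray banana odour on your supplies, then compare paper preparation, temperature and humidity with May. To get flies feeding without a lure, line the vial wall with sugar paper.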